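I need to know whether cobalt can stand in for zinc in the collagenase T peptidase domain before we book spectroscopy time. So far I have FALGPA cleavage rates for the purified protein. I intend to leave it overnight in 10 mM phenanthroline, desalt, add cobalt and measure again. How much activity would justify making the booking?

No threshold will help until a zinc control recovers. Phenanthroline can leave this domain about half active and unresponsive to zinc, calcium or both, so you could credit leftover activity to cobalt.

Use 10 mM EDTA overnight at 4 °C instead. Desalt, then compare no metal, 10 µM ZnCl₂, 10 mM CaCl₂ and both. Expect substantial residual activity, rising roughly fourfold only with both. Labs differ on this, so confirm it beside mock-treated enzyme given both metals. Then test cobalt plus calcium, and base your booking on its gain over calcium alone.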